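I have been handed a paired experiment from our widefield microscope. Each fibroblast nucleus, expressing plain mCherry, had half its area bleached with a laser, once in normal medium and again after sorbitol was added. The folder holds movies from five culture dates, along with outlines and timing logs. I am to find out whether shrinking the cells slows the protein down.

My first thought is a paired test on one diffusion coefficient per movie. But pairing cannot cancel a bias that sorbitol itself introduces. If it creates a few percent of slow molecules, they will linger in the light and drag the estimate down, even if the rest move as before.

I need to solve ∂c/∂t = D∇²c − k(x,t)c within each outline, allowing no flux across the edge. I will use the logged pulse and delay, since ignoring movement during bleaching also lowers D, and tune the bleach rate k to the first post-bleach profile.

Labs differ over whether free fluorescent protein has a slow pool, so each medium gets one component first. Next I will try two, starting at 50 and 1 µm²/s with 5% slow, varying those guesses and including the tail. The extra pool stays only where it removes a repeatable pattern in the averaged residuals.

Finally, I will calculate paired changes in fast D and slow fraction separately, resampling culture dates for intervals.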